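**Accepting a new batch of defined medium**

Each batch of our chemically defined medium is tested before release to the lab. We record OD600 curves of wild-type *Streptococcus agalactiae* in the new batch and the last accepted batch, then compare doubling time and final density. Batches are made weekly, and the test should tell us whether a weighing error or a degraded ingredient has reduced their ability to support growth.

1. **Start from frozen stock every time, growing three colonies separately overnight in Todd Hewitt.** A tester kept in defined medium seems better matched, but one to three overnights there can enrich mutants of the fatty acid synthesis repressor FabT. A batch could then pass on the growth of mutants.
2. **Refresh in Todd Hewitt to OD600 0.4 and freeze a pellet.** This preserves the starting genotype for comparison.
3. **Wash twice in the batch being tested and inoculate at 0.05.** Washing removes broth without adding generations.
4. **Fit log OD after one or two doublings.** Cells need this interval to adjust. If no steady slope appears, repeat with a same-day step of only two or three doublings in defined medium.
5. **Sequence *fabT* from the pellet and whole endpoint cultures.** Selection can occur during the test, and single colonies can miss it. Estimate the mutant fraction as mutant peak height divided by mutant plus wild-type heights. Variants below 15–20% may be invisible.
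6. **Repeat runs with mutant peaks before judging the batch.** They do not represent wild-type growth.

The evidence comes from one strain and recipe. To check ours, sequence triplicates after one and three passages in both media.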